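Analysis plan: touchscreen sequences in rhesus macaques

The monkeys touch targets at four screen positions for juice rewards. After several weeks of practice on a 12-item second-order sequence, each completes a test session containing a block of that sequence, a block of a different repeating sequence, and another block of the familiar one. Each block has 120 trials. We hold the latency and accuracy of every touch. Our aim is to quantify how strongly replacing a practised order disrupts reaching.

The primary outcome will be the slowing immediately after replacement. Humans begin adjusting to a new sequence within two or three cycles and take similarly long to readjust afterwards. If macaques do likewise, comparing entire blocks would understate disruption by lowering the transfer value and raising the baseline.

We will plot median correct latency for all thirty cycles. Early and late windows are fixed as trials 3–26 and 97–120, which excludes the two unpredictable opening touches.

Initial cost will equal the early transfer median minus the late median of the preceding block. That block's early window will replace its late one if practice records show warm-up or rest effects. Adaptation will equal early minus late transfer latency, less the corresponding difference in the preceding block. Recovery will be reported separately, and any correction for declining motivation will exclude the first three return cycles.

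These windows derive from limited human gaze data and are unvalidated in monkeys. We will therefore also report the whole-block cost, preferring it if the transfer curve is flat.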